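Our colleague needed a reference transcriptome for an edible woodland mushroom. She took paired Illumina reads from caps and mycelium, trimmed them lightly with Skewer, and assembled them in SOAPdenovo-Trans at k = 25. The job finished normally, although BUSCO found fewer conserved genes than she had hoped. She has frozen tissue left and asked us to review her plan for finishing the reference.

Most people would order more sequencing, but she should reprocess her existing reads first. Light trimming suits Trinity and Trans-ABySS, whereas it can roughly halve BUSCO recovery with her assembler and k-mer size.

She should correct the raw reads with Rcorrector, then run Trimmomatic with adapter clipping followed by `SLIDINGWINDOW:4:15 MINLEN:30`. Correction alone is insufficient, and losing close to a quarter of the reads is acceptable.

Next she should reassemble at k = 25, with a lightly trimmed copy of the corrected reads as a control. BUSCO recovery, complete open reading frames and the proportion of reads mapping back will show which is better. This check matters because Q15 is only a starting point, drawn from limited plant data.

Trinity is the safer default if she is free to switch. However, SOAPdenovo-Trans can equal or beat its completeness on strictly filtered reads at k = 21 or with multiple k-mers, so those deserve a run beside it. Multiple k-mers sometimes cost contiguity and accuracy.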